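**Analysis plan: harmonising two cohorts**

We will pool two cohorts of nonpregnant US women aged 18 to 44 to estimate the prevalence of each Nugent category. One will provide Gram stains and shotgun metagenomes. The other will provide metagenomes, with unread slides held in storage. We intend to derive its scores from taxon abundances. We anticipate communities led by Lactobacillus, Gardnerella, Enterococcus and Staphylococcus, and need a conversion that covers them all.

The Enterococcus and Staphylococcus communities need their own treatment. When identified by 16S, they often score 0–3, possibly because even a small proportion of lactobacilli registers in a cell count. Awarding four points for absent lactobacilli could therefore inflate our intermediate category. As we are using shotgun data, we will check both this pattern and the conventional mapping locally.

1. We will flag profiles poor in Lactobacillus, Gardnerella and BVAB1 (type IV-C) and separate their subtypes, including Enterococcus-dominated C2 and Staphylococcus-dominated C4.

2. In the paired cohort, we will tabulate scores of 0–3, 4–6 and 7–10 for each community, using one sample per woman and readers blind to sequencing.

3. We will try each subtype's observed proportions as imputation probabilities, accepting them only if they agree with newly read, blinded slides from the second cohort.

4. Low scores will never be used to relabel a profile as Lactobacillus-dominated.

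For any subtype with too few pairs, we will read the stored slides and record unreadable ones as missing.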